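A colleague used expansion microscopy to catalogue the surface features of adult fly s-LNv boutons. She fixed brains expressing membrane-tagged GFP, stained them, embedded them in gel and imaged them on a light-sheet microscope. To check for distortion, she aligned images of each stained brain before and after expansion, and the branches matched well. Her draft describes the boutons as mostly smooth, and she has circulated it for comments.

The description of smooth boutons is not yet supported. Both images in the distortion check were taken after fixation, which is when s-LNv boutons lose their many slender filopodia. Branch geometry can survive that loss, and expansion cannot enlarge something that has already gone.

She should build the catalogue from native fluorescence in unfixed brains. Each should be dissected gently in saline, held on poly-lysine glass with its posterior side facing a high-aperture water objective, and imaged at low power, provisionally within 15 minutes. Filopodia should be scored blind or automatically, per bouton and per terminal, and summarised by brain. Circadian time, temperature and reporter dose should stay constant. The draft should acknowledge that temperature and the membrane tag may affect remodelling.

To keep any protrusion data from gels, she should first image terminals alive, fix them and image them again with the same optics. Retention is the fixed count divided by the live count. Some fixative might prove adequate, but a faster or stronger one needs this test too.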